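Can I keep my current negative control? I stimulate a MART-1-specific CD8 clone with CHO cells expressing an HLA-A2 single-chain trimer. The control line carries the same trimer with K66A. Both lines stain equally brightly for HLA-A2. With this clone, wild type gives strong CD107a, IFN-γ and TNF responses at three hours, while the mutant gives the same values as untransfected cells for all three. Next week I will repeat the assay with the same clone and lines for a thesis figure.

**Best answer:** Yes, keep it. K66A causes trouble when it is borrowed from work on other TCRs and assumed to be silent. It can leave residual recognition, and it can lower surface expression even with a tethered peptide. That is why V152E is the better first choice for an untested receptor.

Your mutant, however, already gives background on all three readouts with this very clone and peptide, at high expression matched to wild type. Neither problem is present. Run the assay as planned, with your usual HLA-A2 stain and untransfected wells.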